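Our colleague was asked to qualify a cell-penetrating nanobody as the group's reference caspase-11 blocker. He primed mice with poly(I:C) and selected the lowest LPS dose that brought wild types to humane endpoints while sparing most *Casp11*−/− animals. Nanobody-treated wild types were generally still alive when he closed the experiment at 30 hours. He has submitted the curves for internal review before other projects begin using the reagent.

The reagent is not yet qualified, chiefly because of how the challenge was selected. A dose mild enough to spare most *Casp11*−/− mice may spare *Tlr4*−/− mice as well, even with priming. Any preparation that interfered with TLR4 would then appear to be a caspase-11 blocker. We recommend repeating the work as follows.

First, standardize the challenge. Inject poly(I:C) intraperitoneally at 10 mg/kg, wait seven hours, and deliver ultrapure *E. coli* O111:B4 LPS in PBS by that route. Keep Opti-MEM out of the injections, since its insulin introduces a hypoglycemic death that depends on TLR4 and complement.

Second, and most importantly, recalibrate with wild-type, *Tlr4*−/− and *Casp11*−/− mice side by side. Explore doses near 25 mg/kg and select the lowest that dependably takes the *Tlr4*−/− animals to endpoint. Evidence for that number is limited to one colony, so our own mice and LPS lot must decide. The *Casp11*−/− group must retain an advantage, but survival of around a quarter is expected and is no reason to retreat to a gentler dose. If no dose does both, he should abandon survival as a test of specificity.

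Third, continue monitoring beyond 48 hours. Mice without TLR4 can take about twice as long as wild types to succumb, so being alive at 30 hours may mean only delay.

Fourth, budget for incomplete protection, no greater than that of concurrent *Casp11*−/− mice. A simple comparison of 25% against zero survival requires about 25–30 animals per arm for 80% power. He should use the pilot's event times to size a log-rank analysis and collect body temperatures as well.

Fifth, run nanobody, vehicle and, if available, a nonbinding nanobody in wild-type and *Tlr4*−/− mice. Protection in the latter is essential, because TLR4 still accelerates death at the high dose. Binding or enzyme assays should accompany it, given that a downstream target such as gasdermin D remains possible.

Projects using unprimed mice, LPS priming or live infection will need their own validation.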